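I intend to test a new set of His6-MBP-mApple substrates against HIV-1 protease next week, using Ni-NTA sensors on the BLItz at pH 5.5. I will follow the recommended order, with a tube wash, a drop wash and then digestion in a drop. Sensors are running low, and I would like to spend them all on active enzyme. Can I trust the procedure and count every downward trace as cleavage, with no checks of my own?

I have to take a buffer blank and an inactive or fully inhibited enzyme through the same sequence as my samples. Substrate washing off looks just like cleavage, and only those controls show how much is leaving during my reaction. The first wash cannot stand in for them, because it overestimates later drift.

The sequence is a good starting point. Signal falls in the tube and stops falling in the drop in short, room-temperature BLItz runs at 2200 rpm, in acetate-phosphate with 2 M NaCl and 5% glycerol. Whether the drop or the elapsed washing does this is unsettled, so I will copy all of it.

That means loading 14 µM substrate for 60 seconds in 4 µL, washing for 60 seconds in a 250 µL tube and 30 seconds in a 4 µL drop, then digesting in 4 µL. If the controls decline, I will subtract the matched blank.

I will test fewer substrates, reserve sensors for controls, and call a fall cleavage when those stay nearly flat.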